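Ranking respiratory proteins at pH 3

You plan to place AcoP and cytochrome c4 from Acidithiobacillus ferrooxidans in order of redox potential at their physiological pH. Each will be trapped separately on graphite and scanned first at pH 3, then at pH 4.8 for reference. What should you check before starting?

Expect little direct AcoP signal at pH 3.5 or below, although it remains folded in solution. Cytochrome c4 keeps both waves at 3.5, so establish each protein's range separately. Obtain steady waves at 4.8 first and try pH 3 last, since unconfirmed experience suggests that AcoP's wave does not return. Before reusing a film, rescan it over time at 4.8 against a control given identical transfers at 4.8. If it lags persistently, step down gently using fresh films. Rank the proteins where both are stable, and state that this pH is above physiological.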